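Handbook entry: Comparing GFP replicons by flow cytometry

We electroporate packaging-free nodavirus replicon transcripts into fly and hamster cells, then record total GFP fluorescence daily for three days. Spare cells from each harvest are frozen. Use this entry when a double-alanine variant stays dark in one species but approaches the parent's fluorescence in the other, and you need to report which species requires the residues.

1. Sequence the bright culture's replicon first. Revertants can dominate within three days without spreading, and their fluorescence disguises a shared requirement.
2. Amplify the altered site from DNase-treated harvests and input transcript by RT-PCR. Omit reverse transcriptase in one control to expose leftover DNA.
3. Divide the wildtype peak height by the summed heights at each altered base, because automatic calls conceal mixtures.
4. If that fraction climbs, report a cost in both species and discard fluorescence as mutant fitness. Repeat from a fresh, verified clone, since contamination looks similar.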